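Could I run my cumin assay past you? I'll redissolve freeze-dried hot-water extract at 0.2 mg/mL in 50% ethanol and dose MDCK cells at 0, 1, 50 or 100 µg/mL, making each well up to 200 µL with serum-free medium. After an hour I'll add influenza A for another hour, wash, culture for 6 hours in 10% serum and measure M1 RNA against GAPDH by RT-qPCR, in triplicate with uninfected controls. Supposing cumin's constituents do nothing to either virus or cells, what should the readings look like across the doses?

I'll start with what actually goes into each well. The stock is 200 µg/mL, so reaching 1, 50 and 100 µg/mL in 200 µL takes 1, 50 and 100 µL. Since the stock is half ethanol, the wells contain 0.25%, 12.5% and 25% ethanol, while the zero-dose well has none.

Is that enough to matter? MDCK cells generally tolerate about 0.5 to 1% for a couple of hours, so the lowest dose should be harmless. At 12.5%, roughly 2 M, I'd expect serious membrane damage and substantial cell death over two hours. At 25%, I'd expect nearly all the cells to be killed, and the enveloped virus may lose infectivity too. Washing and adding serum won't reverse that.

Could GAPDH normalisation rescue the comparison? It corrects for having fewer cells, but not for injured survivors being unable to support infection. M1 has to be newly made, whereas GAPDH RNA is already there, so the ratio should fall. Where almost no cells remain, I'd be dividing residual inoculum signal by a trace of GAPDH, which could give almost any number. The uninfected controls would still be negative for M1.

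So even with inert cumin, I wouldn't expect flat readings. I'd expect about 100% of control at 1 µg/mL, a marked fall at 50, and very low or erratic values at 100, with rising GAPDH Ct values and damaged monolayers. That could easily pass for an antiviral dose response. I'd redissolve this hot-water extract in water or medium and filter it. Alternatively, a 20 mg/mL stock in 50% ethanol, if it dissolves, gives only 0.25% at the top dose. With that vehicle matched in every well and viability checked alongside, inert cumin should read near 100% throughout.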